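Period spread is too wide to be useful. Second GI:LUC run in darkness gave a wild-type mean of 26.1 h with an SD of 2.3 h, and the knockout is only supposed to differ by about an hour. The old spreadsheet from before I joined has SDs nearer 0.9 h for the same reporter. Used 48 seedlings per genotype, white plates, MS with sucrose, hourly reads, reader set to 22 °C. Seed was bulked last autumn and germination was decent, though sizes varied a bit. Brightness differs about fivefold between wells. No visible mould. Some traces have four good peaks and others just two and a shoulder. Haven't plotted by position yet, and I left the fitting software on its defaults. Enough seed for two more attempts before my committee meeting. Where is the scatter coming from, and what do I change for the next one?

My best bet is that the rhythms are damping in darkness and the default fit is assigning poor periods to the traces with two peaks and a shoulder. Did the filled plates wait in the cabinet? Extra light/dark cycles in the wells can worsen both damping and period scatter. A 26 h mean is normal in the dark, and fivefold brightness differences matter little unless the dim wells approach background. Next likeliest is uneven seedlings, with small or bruised ones fading early, followed by drying or a temperature gradient across the plate.

I can separate these without using any seed. I'll refit in BioDare2 with FFT-NLLS, using baseline detrending, a window of 24 to 120 h and period limits of 18 to 34 h, then cross-check with MESA. I'll keep traces with at least three peaks and a relative amplitude error below 0.6, counting exclusions and failed fits for each genotype. If the SD collapses, weak traces were responsible. Outliers concentrated among dim wells would implicate the seedlings, while a pattern on the plate map would suggest drying or heat. I'll also check whether the old 0.9 h came from filtered data, pooled seedlings, runs in light or plates read on the day of transfer.

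For the next attempt, I'll confirm the sucrose is 3%, since it sustains rhythms in darkness, stratify for three days and entrain on the growth plates for six or seven days in 12 h light and 12 h dark. Late in the last light period, I'll lift size-matched seedlings under the cotyledons onto 200 µl of agar, alternating genotypes, add 15 µl of fresh 5 mM luciferin and load at that same dusk. The plate gets a clear seal with a pinhole per well and six days of recording, with a temperature logger in the reader if one fits.

With 40 usable plants per genotype, an SD of 1.5 h gives over 80% power to detect an hour, so I needn't reach 0.9 h. If I get there, the last batch is my replicate. Otherwise, I'll use it in constant red and blue light, where rhythms last longer, though the knockout's effect may differ.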